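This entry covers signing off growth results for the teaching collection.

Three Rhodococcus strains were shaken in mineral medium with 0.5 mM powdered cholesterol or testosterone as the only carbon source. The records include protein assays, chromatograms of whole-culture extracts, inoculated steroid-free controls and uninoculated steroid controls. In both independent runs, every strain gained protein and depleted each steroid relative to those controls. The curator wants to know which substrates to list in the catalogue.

Score these results as they stand. Supplying a steroid only as powder can mislead when a pair comes out negative, because that pair might need methyl-β-cyclodextrin or tyloxapol. Every pair here was positive, so there is no negative for a carrier to overturn.

1. Subtract the protein in the steroid-free control from that in each culture. This discounts growth on nutrients carried over with the inoculum.

2. Enter the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control). The comparison allows for losses that happen without cells.

3. Note any new chromatogram peaks, because a growing strain may still leave some steroid behind as metabolites.

4. List both steroids as sole carbon sources for all three strains. Growth and removal coincided reproducibly without extra substrate, and one successful delivery condition is sufficient.

5. Write the medium, concentration and use of powder beside each listing, so that students can repeat the result. Then close the record, since further flasks with carriers would not change the catalogue.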